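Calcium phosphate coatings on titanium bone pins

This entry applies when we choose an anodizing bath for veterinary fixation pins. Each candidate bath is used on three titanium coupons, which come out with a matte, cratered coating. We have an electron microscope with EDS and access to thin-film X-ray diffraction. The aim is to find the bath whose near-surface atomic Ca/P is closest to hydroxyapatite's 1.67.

1. Record diffraction patterns and face-on spectra first, but discard no bath yet. Rough coatings can read up to about 0.5 higher face-on than in section, and the gap varies enough to reorder them.
2. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and colloidal silica. This is the key step, because it gives flat geometry and a choice of depth.
3. Image the outer edge, since preparation can break it off.
4. Run at least three separate metal-to-resin line scans at 12 kV. Adjacent points overlap, so only separate scans count as repeats.
5. Average the outermost 2 µm, omitting voids and resin. Narrow the window if needed to avoid the titania-rich inner layer, using 0.5 µm for coatings around 1 µm thick.
6. Divide mean calcium by mean phosphorus atomic percent for each scan, and rank baths on the mean and spread.
7. Check the ranking against diffraction, because absolute accuracy is unproven. Report face-on values too, since wet polishing may dissolve calcium salts.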